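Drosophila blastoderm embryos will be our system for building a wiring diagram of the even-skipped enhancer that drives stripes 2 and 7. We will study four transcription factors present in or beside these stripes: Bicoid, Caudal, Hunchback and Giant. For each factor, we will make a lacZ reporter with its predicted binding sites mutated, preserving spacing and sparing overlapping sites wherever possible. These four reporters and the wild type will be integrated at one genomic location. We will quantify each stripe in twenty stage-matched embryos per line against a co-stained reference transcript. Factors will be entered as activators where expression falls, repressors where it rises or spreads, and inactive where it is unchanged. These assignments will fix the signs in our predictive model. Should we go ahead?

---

Mutating a factor's sites tells you its net effect with all the other factors present, whereas your model needs the sign of its own action. Those agree if the factors act independently, so it matters whether these four do.

Bicoid and Giant should be fairly straightforward. Losing Bicoid sites should weaken stripe 2, and losing Giant sites should spread it anteriorly. Hunchback is harder, because it acts as a repressor at other even-skipped enhancers, including the one for stripes 3 and 7, yet stripe 2 forms where Hunchback is abundant. Either it acts differently here, or something holds its repression in check. Caudal, which is present at stripe 2, could be doing that.

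Suppose it is. Removing Caudal sites would release Hunchback repression, the stripe would fall, and you would enter Caudal as an activator. Removing Hunchback sites would change little, because that repression was already blocked, and you would enter Hunchback as inactive. A true Caudal activator alongside an irrelevant Hunchback gives exactly the same results. Yet the two models disagree about what happens wherever Caudal is scarce, and more embryos cannot separate them. Removing both sets of sites can, since expression should recover only if Caudal's job was to oppose Hunchback. Stripe 7 cannot settle this for stripe 2, because the factor concentrations there differ.

The technical risks are smaller. A shared integration site controls position effects, and preserving spacing and overlapping sites limits collateral damage. With embryo variation of, say, 20 percent, twenty per line gives a standard error near 6 percent on a difference, enough for substantial changes.

I would not fix the signs from these five lines alone. Masked Hunchback repression is a serious risk, and I think it more likely than not. Add one reporter with both Caudal and Hunchback sites mutated, and compare it with the Caudal-only mutant. If stripe 2 returns, enter Hunchback as a repressor and Caudal as its antagonist.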